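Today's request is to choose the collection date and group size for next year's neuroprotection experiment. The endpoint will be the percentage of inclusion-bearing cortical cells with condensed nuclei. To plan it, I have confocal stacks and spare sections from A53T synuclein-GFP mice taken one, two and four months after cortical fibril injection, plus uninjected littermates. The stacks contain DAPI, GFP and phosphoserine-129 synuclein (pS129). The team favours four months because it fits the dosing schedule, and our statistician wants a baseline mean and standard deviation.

Any power calculation will inherit the errors in my baseline, so I need to settle which cells count first.

Taking only GFP/pS129 double positives would bias it downward. The occasional inclusion without pS129 often belongs to a pyknotic cell. The full rate is qa + (1 − q)b, where q is the negative share and a and b are the pyknosis rates in negatives and positives. If these were, hypothetically, 0.05, 0.60 and 0.02, I would hand over 2% when the answer was nearly 5%. The link is only qualitative, so our tissue must supply the real inputs.

Here is my order of work.

1. I will stain consecutive spare sections for GFAP, NeuN or Iba1, read at 561 nm alongside DAPI (405), GFP (488) and pS129 (640).
2. Without displaying pS129, I will select fields and outline intense compact or flame-like GFP, round or otherwise. Intensity and size limits must reject the even somatic glow and synaptic dots of the littermates.
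3. I will link somatic inclusions to nuclei in 3D, then rate condensation, phosphorylation and lineage in separate passes, retaining marker-negative cells.
4. For every mouse, I will calculate the pyknotic share of all GFP-defined host cells and subdivide it by pS129 and lineage.
5. I will verify the calls, particularly the negatives, with anti-GFP in a different channel, ubiquitin for aggregation and cleaved caspase-3 for death.

Four months now looks risky. Neurons tend to die roughly a week after forming an inclusion, whereas astrocytes persist for months and can hold around nine in ten late inclusions. We could end up testing a neuronal drug on a mostly astrocytic readout. Those timings rest on one high-expressing line, so I will pick a date when our own sections still show plenty of neuronal hosts, then send the statistician the neuronal mean and between-mouse standard deviation.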